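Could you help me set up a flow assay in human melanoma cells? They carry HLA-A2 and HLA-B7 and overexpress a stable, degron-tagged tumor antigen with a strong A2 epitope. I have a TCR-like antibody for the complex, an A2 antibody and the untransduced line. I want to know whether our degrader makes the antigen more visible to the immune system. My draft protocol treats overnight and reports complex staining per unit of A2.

Drop the division by A2. Peptide supply can limit surface class I, so destroying a large antigen pool may raise A2 itself. If A2 rose by half, your ratio would lose a third of the true fold induction. Such rises have been shown in only one mouse macrophage line, so measure rather than assume yours.

1. Give degrader and vehicle to tagged, untransduced and untagged-antigen cells. Untagged antigen and its presentation should not change.
2. Sample from 30 minutes to 24 hours, including two hours, because presentation can fade as the pool empties.
3. Measure antigen, complex, total A2 and total B7 with allotype-specific antibodies, checking that B7 does not bind your epitope.
4. Subtract stained untransduced background from the complex signal. Calculate the degrader-dependent percentage as 100 × (1 − untreated/treated), and report totals separately.

If A2 alone rises, and only with degradable antigen, that supports increased peptide supply. A rise in untransduced cells indicates an antigen-independent drug effect. If both allotypes rise only in expressing cells, consider additional epitopes or consequences of losing the target.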